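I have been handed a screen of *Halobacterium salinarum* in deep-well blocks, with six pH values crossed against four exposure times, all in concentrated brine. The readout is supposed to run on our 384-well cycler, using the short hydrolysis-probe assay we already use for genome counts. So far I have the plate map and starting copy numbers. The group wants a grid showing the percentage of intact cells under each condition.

Genome counts will include corpses, so I need propidium monoazide (PMA) to silence those. Could I just dispense it into the blocks? No, because it works poorly in that much salt, and the S-layer seems to restrict entry. Diluting with water could lyse my survivors.

I'll therefore move the pellets into 2 M NaCl, 25 mM KCl and 15% sucrose, which these cells withstand. Ten minutes with 5 mM EDTA should turn them into spheroplasts that still exclude dye if alive.

The probe assay has to change too. A target near 100 bp would leave me only about three cycles of dead-cell suppression. One near 580 bp should give over ten, though only about six if I skip EDTA. I need both.

Each well gets paired aliquots, with and without 50 µM PMA, followed by ten dark minutes and forty minutes under blue light on ice. Taking ΔCt as treated minus untreated, I'll plot 100 × 2^−(ΔCt − live ΔCt).

Support comes from a single strain, so I'll first run live and killed controls and check microscopically that pH-stressed cells survive the preparation.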